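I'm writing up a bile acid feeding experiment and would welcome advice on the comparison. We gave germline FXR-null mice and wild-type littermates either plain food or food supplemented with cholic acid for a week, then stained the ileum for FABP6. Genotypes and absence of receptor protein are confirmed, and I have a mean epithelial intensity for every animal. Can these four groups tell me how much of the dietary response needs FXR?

Your knockout is germline, so these animals have never had functional FXR. Withholding a ligand before deletion matters when the receptor has already induced its target, leaving expression that can mimic independence for weeks. Your nulls had no such period, so go ahead with the usual comparison. Subtract the plain-food mean from the supplemented mean within each genotype, confirm that wild types respond, and calculate 1 − (null increase / wild-type increase). Test the genotype-by-diet interaction with animals as replicates, and describe the result as the effect of lifelong FXR loss.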